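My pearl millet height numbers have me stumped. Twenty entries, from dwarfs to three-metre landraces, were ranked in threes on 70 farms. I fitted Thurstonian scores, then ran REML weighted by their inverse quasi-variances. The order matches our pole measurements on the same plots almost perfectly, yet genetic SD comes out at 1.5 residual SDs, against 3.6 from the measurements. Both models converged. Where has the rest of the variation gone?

Most likely it was lost in the ranking and then in the weighting. A landrace beats a dwarf whether the gap is half a metre or two, so a Thurstonian model learns distances only from how often the order reverses. At 3.6 residual SDs, reversals are rare and mostly between similar entries. With about ten appearances each, the order is clear, but large gaps depend on the software's prior, penalty or stopping rule, even when it reports convergence.

Entries that nearly always win or lose then get huge quasi-variances, so REML gives almost no weight to the very ones that carry the spread, and genetic SD comes out too low.

I would check in this order:

1. Plot scores and quasi-variances against measured means, and list entries always ranked first or last. Flattened ends or a squeezed gap between dwarfs and talls indicate saturation. A U shape in the quasi-variances is normal, but if they explode at the extremes and the plain SD of the scores is well above 1.5, the weighting is trimming your tails. Keep those entries in, since deleting them also trims the spread.

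2. Confirm that the scales match. If the model gives unit variance to the difference between two plots, multiply by 1.41, although that only gets you to 2.1. The measured residual should also exclude farm effects.

3. Convert the pole measurements to ranks within farms and run them through the same pipeline. This is the most telling test. A result near 1.5 puts the loss in the ranking and analysis, while one near 3.6 points to noisier judging by eye.

For height, report the variance from the pole measurements and use the rankings as evidence that farmers order the entries reliably. Check the residuals first, since tall entries often vary more and may need a log scale.

If you need variance from ranks alone, about 30 farms per entry generally suffice when genetic SD is below two residual SDs, but your spread may need more than 100, so simulate the design first. You could also fit a one-stage Thurstonian model with random entry effects, but expect a wide interval with a poorly determined upper end. In future trials, grouping entries of similar height in overlapping sets will give more informative reversals, but measuring a subset of farms is the safer way to anchor the scale.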